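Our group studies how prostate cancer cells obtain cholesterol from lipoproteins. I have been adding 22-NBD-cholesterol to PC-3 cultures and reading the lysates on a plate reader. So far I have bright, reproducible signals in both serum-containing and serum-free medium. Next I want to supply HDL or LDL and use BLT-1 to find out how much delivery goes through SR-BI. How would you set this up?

Start by choosing a tracer that travels with the lipoprotein, such as 21-methylpyrenyl-cholesterol or radiolabelled cholesterol. This matters more than how many wells you run. The NBD analogue barely associates with lipoproteins, so its brightness may say little about delivery from HDL. It can also mask SR-BI: in Caco-2 cells fed bile salt micelles, BLT-1 leaves it virtually unchanged while pyrene uptake drops by over 60%.

Then proceed in this order.

1. Compare uptake from serum, recombinant albumin and carrier-free medium. Suspect nonspecific entry if albumin mimics serum. Even pyrene enters nonspecifically without a carrier and gives more signal than in serum, so do not pick the brightest condition.

2. Label HDL and LDL separately and remove unincorporated probe, which could otherwise enter on its own.

3. Pilot each lipoprotein with vehicle or 10 µM BLT-1, keeping parallel NBD wells.

4. Wash in buffer with 2 mM taurocholate, then lyse in 0.5% SDS. Excite pyrene at 330 nm and read at 400 nm. For NBD, use 470 and 530 nm. Make the standards in cell lysate.

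5. Look for pyrene delivery from HDL to fall by about half while LDL delivery is spared. Steady NBD alongside that drop supports specificity. If both probes fall, repeat without SR-BI before blaming an off-target effect. If nothing moves, confirm that the inhibitor works and the receptor is expressed.

6. Treat NBD as a passive reference only after checking its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1. Mouse macrophages lacking SR-BI can take up less of it, as can Caco-2 cells on high-dose ezetimibe.

7. Base your replicate count on the HDL effect and variance obtained with the responsive tracer.

These expectations have a thin evidence base, and laboratories do not all agree. Let your pilot establish whether they hold for your cultures and lipoprotein preparations.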